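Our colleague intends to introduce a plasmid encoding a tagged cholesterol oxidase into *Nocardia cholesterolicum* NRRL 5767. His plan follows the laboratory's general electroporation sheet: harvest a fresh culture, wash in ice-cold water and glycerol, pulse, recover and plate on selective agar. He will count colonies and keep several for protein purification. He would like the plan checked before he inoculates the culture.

The main revision is to wash at room temperature. Ice-cold preparations of this strain give very few transformants, so careful adherence to the general sheet could leave him with bare plates and misplaced doubts about his construct. Fresh cells washed at room temperature give many more. Since that gain does not come from a side-by-side test, other details of preparation may play a part, and he should adopt the complete procedure below.

1. He should grow 100 mL of culture in brain heart infusion, supplemented with 1% glycine and 0.25% Tween 80, until the OD600 is roughly 1.2.
2. He should collect the cells at 2,400 × g for 10 minutes at 15 °C.
3. He should wash them three times with deionized water and once with 10% glycerol, with both liquids at room temperature.
4. He should suspend the final pellet in 0.75 mL of 10% glycerol and only then put it on ice.
5. He should electroporate without delay, using several micrograms of plasmid, and pulse a second aliquot without DNA.
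6. After recovery and selection, he should count the colonies and test several by PCR.

A good outcome is tens of colonies, and he should not discard the batch for failing to give thousands. He should also make new cells for any repeat, because the advantage is established only for fresh ones.

He will probably see less clumping than cold washes would produce, as that is the experience at the bench. It is only a conjecture that this explains the better yield, and a direct effect on the cell envelope is also possible. A smooth suspension therefore cannot stand in for the colony count. If few transformants appear, he should examine the DNA, growth stage, pulse and selection.

With the washes changed, he should go ahead and purify protein from the confirmed clones.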